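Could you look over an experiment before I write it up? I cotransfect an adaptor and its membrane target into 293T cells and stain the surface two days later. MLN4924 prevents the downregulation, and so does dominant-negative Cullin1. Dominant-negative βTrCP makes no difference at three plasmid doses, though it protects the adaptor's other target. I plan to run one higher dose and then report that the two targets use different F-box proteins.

Skip the extra dose, because another negative would settle nothing. That construct can rescue one target and miss a second even when both need βTrCP. Nobody knows how common this is, and your inhibitor results still fit βTrCP. Here is what I would do.

1. Make a βTrCP1/βTrCP2 double knockout. Sequence every allele, subcloning mixed products, since 293T cells may carry three or more copies.

2. Put each paralog back stably, on its own. An adaptor may rely mostly on one.

3. In each line, divide the signal without adaptor by the signal with it, at several target levels. A requirement shows as a fall toward one that add-back reverses.

4. Repeat with an adaptor mutant unable to bind βTrCP. Expect it to resemble wild type in the knockout and lag behind after add-back. If it lags everywhere, it may have lost other interactions too.

Carry along your other target and an insensitive protein as controls. Pursue a second ligase if the verified knockout rescues the other target while this one stays down.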